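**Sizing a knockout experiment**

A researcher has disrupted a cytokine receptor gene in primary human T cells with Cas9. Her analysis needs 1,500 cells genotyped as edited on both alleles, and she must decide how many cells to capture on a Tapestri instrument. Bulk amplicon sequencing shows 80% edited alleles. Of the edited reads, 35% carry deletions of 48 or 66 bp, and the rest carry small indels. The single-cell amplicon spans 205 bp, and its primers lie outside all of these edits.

Droplet single-cell sequencing can substantially undercount deletions longer than about 40 bp in short amplicons, even when both primer sites survive. The likely reason is that the shortened products are recovered poorly and fail typical filters of ten reads and a 20% allele fraction. A run sized on 80% editing could therefore yield far too few biallelic calls.

First, take the edited fraction E and the share L of edited reads with long deletions from the bulk data. Here E is 0.80 and L is 0.35.

Second, subtract the common deletions from the amplicon length. Panel amplicons normally span about 190–295 bp, and products below roughly 170 bp are suspect. Hers are 157 and 139 bp. A longer amplicon is worth testing if its reads still cover the cut, although it is an unproven remedy.

Third, and most importantly, plan on the small indels alone until the amplicon is validated. If missed alleles are scored as unedited, the reported rate is E × (1 − L), or 52%. If they are excluded, it is E × (1 − L) / (1 − E × L), or 72%. Budget on 52%, which describes detection rather than true editing.

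Fourth, pilot both assays on one population, comparing allele-level rates and indel-length histograms. A shortage confined to long deletions suggests assay bias. Raw junction reads, per-cell depth and uncalled cells help separate library loss from calling failure. If the deletions are recovered, drop the discount.

Finally, divide the cells needed by the pilot's biallelic fraction and genotyping rate. Supposing these were 0.25 and 0.75, she would need 1,500 / (0.25 × 0.75), or 8,000 captured cells. Some apparent heterozygotes may still be full knockouts.

The evidence for this bias is thin and the cutoffs are provisional, so her own pilot should settle the budget.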